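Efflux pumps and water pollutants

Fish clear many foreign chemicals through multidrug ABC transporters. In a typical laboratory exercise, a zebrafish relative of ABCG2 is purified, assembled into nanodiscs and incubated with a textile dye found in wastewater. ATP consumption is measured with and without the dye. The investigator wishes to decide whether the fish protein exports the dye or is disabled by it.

Reading a rise as export and a fall as blockade is unsafe, because exported compounds can produce either. The observed rate is approximately

v = (1 − f) × v_empty + f × v_loaded,

where f is the proportion of transporters cycling with compound bound. Surroundings that lift v_empty above v_loaded turn a stimulator into an apparent inhibitor. Thus topotecan accelerates human ABCG2 in liposomes but retards it in nanodiscs, probably by hindering closure around the drug. High basal activity does not itself prevent stimulation, for the smaller estrone-3-sulfate accelerates both preparations.

To classify the dye, first assay a range of concentrations beside a solvent control, a known stimulator and a known inhibitor. Confirm the direction in a fresh reconstitution. Then repeat in proteoliposomes, comparing absolute as well as relative rates. Finally, measure ATP-dependent movement of the dye into sealed vesicles, and let that result decide whether it is exported.

How widely the reversal extends beyond human ABCG2 is uncertain, so it must be tested for in the fish protein.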